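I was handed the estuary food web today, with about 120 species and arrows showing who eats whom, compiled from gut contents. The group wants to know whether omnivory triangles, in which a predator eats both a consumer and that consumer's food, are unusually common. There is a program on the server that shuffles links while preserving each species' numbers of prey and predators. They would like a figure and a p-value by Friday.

A quick answer could mistake a sluggish shuffler for strong ecological evidence. If each web is made by altering the previous one, thousands may cover only a narrow range of triangle counts, making ours look more extreme than it is. I don't know whether this web has that trouble, and one tidy histogram won't tell me.

So I need four seeds at minimum, with all counts saved. My figure will overlay the four distributions, and I'll check that their centers, widths and verdicts match. If they don't, I'll lengthen the shuffling before and between samples. If that fails, Friday's answer is "unresolved."

I also need to see what the program means by common. It may divide triangles by all connected three-species sets, a total that shuffling changes. Triangles could then take a larger share without being more numerous. The group asked about numbers, so I'm choosing counts now and showing shares as well.

For each run I'll report fold enrichment and (b + 1)/(N + 1), where b of the N shuffled webs have at least as many triangles as ours.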